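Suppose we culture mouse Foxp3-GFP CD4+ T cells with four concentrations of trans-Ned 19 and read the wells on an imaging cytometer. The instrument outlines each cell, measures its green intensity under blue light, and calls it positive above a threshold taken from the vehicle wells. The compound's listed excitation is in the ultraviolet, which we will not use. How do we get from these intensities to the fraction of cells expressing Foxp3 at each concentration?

Write a cell's green intensity at dose d as I = G + B(d), where G comes from GFP and B is everything else. A non-expressing cell has G = 0, so it passes threshold t with probability

f(d) = P[B(d) > t].

If a fraction p of cells express GFP, and all of those clear the threshold, the instrument reports

p + (1 − p)f(d).

Using the vehicle threshold everywhere therefore assumes that f(d) = f(0). In flow cytometry of these T cells, however, trans-Ned 19 adds green signal without UV illumination, probably through its own fluorescence. Any resulting rise in f raises the reported fraction while p stands still.

An imager's optics could behave differently, so measure B directly. Culture wild-type CD4+ T cells with vehicle or the top concentration, and image them with identical settings. If the distributions coincide, one threshold serves.

Otherwise, you can aim to hold f constant by letting t depend on d. Expose wild-type cells to every concentration, take the same upper percentile of each distribution as t(d), and score each Foxp3-GFP well against the threshold for its own dose.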